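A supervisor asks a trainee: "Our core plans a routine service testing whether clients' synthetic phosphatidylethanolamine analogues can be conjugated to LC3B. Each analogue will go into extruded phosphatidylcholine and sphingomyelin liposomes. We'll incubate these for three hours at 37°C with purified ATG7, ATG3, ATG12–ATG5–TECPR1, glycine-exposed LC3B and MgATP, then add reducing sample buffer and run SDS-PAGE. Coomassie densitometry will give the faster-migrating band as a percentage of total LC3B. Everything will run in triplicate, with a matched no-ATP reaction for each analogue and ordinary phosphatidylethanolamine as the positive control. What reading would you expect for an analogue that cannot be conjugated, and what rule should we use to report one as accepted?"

The expected reading appears to be zero, since an analogue that cannot be conjugated produces no lipidated LC3B. The assay, however, measures mobility, so the question is whether anything else in the mixture can produce a faster band.

Phosphatidylcholine and sphingomyelin have no free amine to serve as an acceptor, and sphingomyelin supports TECPR1 activity, so the liposomes are suitable. The thioesters with ATG7 and ATG3 run much higher and are cleaved by reducing buffer. Clipping of LC3B by a contaminating protease would generally appear in the no-ATP lane too.

ATP-dependent side products are harder to exclude. ATG7 first adenylates the C-terminal glycine of LC3B, and activation continues whether or not a usable lipid is present. Over three hours without an acceptor, LC3B could accumulate as the adenylate or react with small nucleophiles such as Tris or glycerol. Small C-terminal changes can shift this protein noticeably on a gel. That such a species, particularly the adenylate, can run near lipidated LC3B is a recollection and has not been established for this system, but the planned controls cannot test it. Omitting ATP removes both true conjugation and these side products, while ordinary phosphatidylethanolamine shows only that the enzymes work. Triplicates would simply reproduce the artifact.

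An inactive analogue therefore cannot be assumed to read zero, and no baseline percentage can be predicted from the stated design. Accepting anything above its no-ATP control carries a real risk of false positives. Each run should include a complete reaction with ATP and liposomes lacking any acceptor lipid, which supplies the baseline. An analogue should be reported as accepted only when its band reproducibly exceeds that blank and intact-protein mass spectrometry shows LC3B plus the analogue minus water, which is readily distinguished from the 329 Da added by adenylation.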